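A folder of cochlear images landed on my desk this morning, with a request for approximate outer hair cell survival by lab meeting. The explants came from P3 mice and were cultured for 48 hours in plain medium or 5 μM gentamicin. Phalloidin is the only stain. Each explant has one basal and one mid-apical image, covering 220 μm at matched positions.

A quick bundle count would overstate survival if many bundles had outlasted their cell bodies. That is a concern after cisplatin, where I would confirm a body under each one. These cultures received gentamicin, however, and at this dose and duration only a couple of percent of cells should be affected. Bundles are an adequate approximation, so no extra stain is needed.

I will count outer hair cell bundles and report 100 × treated mean / control mean, separately for each region because gentamicin can spare the mid-apex.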